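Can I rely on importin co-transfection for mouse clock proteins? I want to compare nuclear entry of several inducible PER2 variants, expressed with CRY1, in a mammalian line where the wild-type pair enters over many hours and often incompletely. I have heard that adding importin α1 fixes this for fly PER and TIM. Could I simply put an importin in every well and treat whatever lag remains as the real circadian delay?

Test it in your line before putting it everywhere. Without added importin, fly PER and TIM in one S2 subline start entering at about four hours, and entry stays partial. With importin α1, they start at about two hours and are clearly nuclear in most cells by eight. Yet extra importin α1 leaves the flies' behavioral period alone. Neither the original lag nor the shortened one can simply be called the circadian delay.

The remedy works in those cells. Whether it carries over to yours depends on your proteins' import route and on what limits it, so proceed as follows.

First, choose the importin relevant to your mouse proteins. Go by the evidence for their transport, since importin numbering does not match neatly across species.

Second, express it constitutively and at full length, keeping the clock proteins inducible. Do not be tempted by a truncation that binds better. Fly importin α1 without its importin-β-binding domain holds TIM more tightly but fails to import it.

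Third, transfect wild-type PER2 and CRY1 with either the importin plasmid or an equal amount of empty vector. This is the comparison that decides your design, and supplementing every well would remove it.

Fourth, include a negative control. For the fly proteins, PER alone and PER with TIM carrying a mutated nuclear localization signal both remain cytoplasmic despite added importin. Mouse PER2 alone need not behave that way, so use cargo you have verified to be import-defective.

Fifth, fix cells two, four and eight hours after induction. Hide the sample identities and score at least 100 cells per condition at each time as nuclear, uniform or cytoplasmic.

If the two arms look alike, run your variants without the importin. If it brings entry forward or makes it more complete, run every PER2 variant in both arms and report that entry is sensitive to importin dose.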